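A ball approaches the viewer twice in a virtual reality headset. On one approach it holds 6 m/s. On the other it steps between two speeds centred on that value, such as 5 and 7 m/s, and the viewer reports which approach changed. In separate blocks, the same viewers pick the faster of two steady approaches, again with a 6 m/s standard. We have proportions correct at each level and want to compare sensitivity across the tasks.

Write the steady approach as (V, V) and the stepped one as (V − d, V + d). Suppose every speed estimate carries independent Gaussian noise σ.

Ordinary discrimination subtracts two estimates separated by Δ. Their variances add, giving d′ = Δ/(√2σ).

A viewer comparing only final speeds also subtracts two estimates, separated by d, giving d′ = d/(√2σ). At equal accuracy, d = Δ, so the full step is 2Δ.

A viewer comparing the two within-approach changes combines four estimates, giving d′ = 2d/(2σ). Now d = 0.71Δ, and the full step is 1.41Δ.

Thus identical noise looks 1.4 to 2 times worse when the full step is reported. Dividing by V − d enlarges the gap again. The quantity comparable to Δ/V is

d/V = (v_end − V)/V.

The step from 5 to 7 therefore scores 1/6, where full step over starting speed would give 2/5.

Fit the tasks against d and Δ, both in world speed, and read thresholds at matching accuracy. Estimate d/Δ within viewers with a confidence interval, listing 2d separately. An interval wholly above 1 suggests a real cost. A ratio near 1 fits the final-speed account without proving it.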